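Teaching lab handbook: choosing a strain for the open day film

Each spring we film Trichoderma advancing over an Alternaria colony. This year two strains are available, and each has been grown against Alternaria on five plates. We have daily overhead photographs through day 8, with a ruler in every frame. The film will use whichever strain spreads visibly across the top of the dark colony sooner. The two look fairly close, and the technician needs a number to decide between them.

Measure coverage from the photographs. Coverage misleads when it stands in for the amount of Trichoderma in a colony, because hyphae can enter along the agar or pile up within the same area. That question calls for harvesting the entire colony and counting Trichoderma DNA copies by absolute qPCR. Here the choice rests on visible spread across the top, which the camera records directly.

1. Check that medium, inoculation distance, temperature and lighting matched, since these can change either spread or its appearance.
2. Choose the comparison day before measuring, so that you do not pick one that flatters a strain. Use the intended last day of filming if the colonies are not yet fully covered by then.
3. Code the file names, so that the person tracing does not know the strain.
4. Set the scale from the ruler and trace the Alternaria outline. Consult earlier frames wherever overgrowth obscures the edge.
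5. Trace visible Trichoderma inside that outline. Include both white mycelium and green patches, because tracing only green would measure sporulation.
6. Calculate percent coverage as 100 × overgrown area/Alternaria colony area, which allows for differences in colony size.
7. Compare the strain means and calculate a confidence interval for their difference. Use five values per strain, because repeated pictures of one plate are not independent replicates.
8. Plot coverage against day for each plate, to see whether the lead holds throughout the filming period.

Choose the strain that covers the colony sooner. If neither clearly leads, use the one that is easier to maintain. Record the result as visible surface spread. No DNA extraction is needed, since growth hidden from the camera has no bearing on this choice.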